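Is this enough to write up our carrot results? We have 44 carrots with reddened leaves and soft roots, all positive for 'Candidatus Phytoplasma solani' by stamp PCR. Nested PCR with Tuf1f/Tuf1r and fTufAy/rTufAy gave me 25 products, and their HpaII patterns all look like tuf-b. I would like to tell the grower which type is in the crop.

Nineteen of your infected carrots have no type yet. Those primers can fail on almost half of infected beets, where a second system rescues most failures. Carrots may differ, so try it and count what you recover. Take the original DNA of every negative or faint sample through fusAF1/tufBR1 and then a semi-nested fusAF2/tufBR1 round.

Your tuf-b calls are also provisional, as tuf-d looks the same with HpaII. Cut separate aliquots of every product with TaiI at 65°C and HpaII at 37°C, alongside tuf-a, tuf-b and tuf-d references made with the same primers.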